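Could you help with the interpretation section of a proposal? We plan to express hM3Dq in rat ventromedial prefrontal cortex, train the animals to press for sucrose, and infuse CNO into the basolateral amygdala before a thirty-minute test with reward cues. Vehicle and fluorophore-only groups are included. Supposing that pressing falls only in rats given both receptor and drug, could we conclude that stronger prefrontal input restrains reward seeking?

The word "stronger" rests on something your design doesn't measure. You'd be engaging a receptor at synaptic endings and inferring its action from how it behaves at the soma. Whenever a signal is moved to a different part of a cell, it meets different targets and may have a different outcome. Your controls would tie the behavior to the receptor, but would look the same whether transmission rose or fell.

It can fall. In slices of this projection, activating terminal hM3Dq can shrink evoked excitatory currents by roughly a third, through an unknown mechanism. Support is limited, labs don't all agree, and the behavioral consequence is untested. Still, reduced pressing might mean that this input normally promotes seeking and you had turned it down, which reverses your conclusion.

As planned, you could claim only that engaging the receptor there reduces pressing, and you'd need locomotion scores to exclude general slowing. To say more, add a slice experiment ahead of the cohort. Express channelrhodopsin with and without hM3Dq for about six weeks, then record light-evoked amygdala currents for five stable minutes before applying 10 μM CNO. Compare the final five minutes with baseline by a two-sided test, and write "stronger input" only if currents increase specifically in the hM3Dq group.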